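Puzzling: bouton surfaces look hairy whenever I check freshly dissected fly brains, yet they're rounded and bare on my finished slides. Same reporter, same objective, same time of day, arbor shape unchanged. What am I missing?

Most likely the hairs are real filopodia that you're losing during fixation. Adult s-LNv clock neuron boutons lose theirs while the arbor keeps its shape, probably because such thin structures are poorly stabilised. Other neurons may differ.

To count them, image native fluorescence in unfixed brains, and keep the slides for arbor shape. Dissect one brain at a time in saline, immobilise it on poly-lysine-coated glass and aim to finish within about 15 minutes. Keep reporter and temperature constant, since both may affect remodelling.

The next possibility is that the filopodia survive but become too dim. Triton extracts membranes, and dehydration or mounting can weaken fluorescent proteins. Less detergent, an aqueous mountant and an antibody against the reporter help with dimness, but can't recover lost structures. Less likely, the fresh brains are sprouting protrusions in saline, which you'd see as increasing hairiness with time after dissection.

To separate these, image the same boutons immediately after dissection, after fixation while still in PBS, and after staining and mounting. Overexpose one stack at each stage, because settings that suit bright boutons easily hide filopodia.

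If you need fixed samples, try fresh, methanol-free 4% formaldehyde in buffer at room temperature for 20 to 30 minutes, without prior chilling or detergent. You can add 0.1% glutaraldehyde, then quench its autofluorescence with fresh 0.1% sodium borohydride. Faster or stronger fixation may still lose them, so compare live and fixed counts on the same terminals in every group before trusting it.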